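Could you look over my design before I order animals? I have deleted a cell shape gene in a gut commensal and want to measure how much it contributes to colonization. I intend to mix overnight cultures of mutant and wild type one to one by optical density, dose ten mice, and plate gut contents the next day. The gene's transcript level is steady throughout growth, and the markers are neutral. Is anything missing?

Add a group that receives both strains in exponential phase. Shape mutants sometimes look normal after a night in culture, and they may get past stresses such as bile before dividing again. A severe defect can then read as a slight one. Steady transcription offers no protection, since shape can change while expression does not.

First, photograph both strains in each phase in your dosing medium. Differences in length, width or branching that come and go make the added group especially important. This check is worthwhile because little is known about how common the effect is.

Next, harvest according to each strain's own growth curve, look at the final suspensions, and give both groups equal viable doses with equal handling. Use plate counts to calibrate your density readings.

Then divide each animal's output ratio of mutant to wild type by the plated input ratio for its group. Test the logged indices against each other. If they differ, report that the defect depends on inoculum phase, using broth competitions and a short bile challenge to explore why. Claim a minor role in your model only if both are near one.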